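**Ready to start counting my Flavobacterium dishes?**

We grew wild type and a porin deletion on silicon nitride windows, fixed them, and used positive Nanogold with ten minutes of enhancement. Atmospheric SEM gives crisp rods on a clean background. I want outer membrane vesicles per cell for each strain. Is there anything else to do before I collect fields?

Yes, counterstain the membranes, because that clean background may hold vesicles that gold alone barely shows. In a fume hood, rinse with 0.15 M cacodylate/2 mM calcium chloride (pH 7.4), then apply 2% osmium tetroxide/1.5% potassium ferricyanide in that buffer (20 minutes). Continue with filtered 1% thiocarbohydrazide (20 minutes), 2% aqueous osmium tetroxide (30 minutes), 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes), washing with water after every stain. This packs metal into the lipid itself. Detection efficiency is unknown, so trust low counts only if purified vesicles show up.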